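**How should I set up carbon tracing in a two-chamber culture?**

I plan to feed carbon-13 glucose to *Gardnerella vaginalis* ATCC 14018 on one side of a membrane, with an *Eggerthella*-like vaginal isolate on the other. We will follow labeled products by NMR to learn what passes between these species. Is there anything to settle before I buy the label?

Switch donors to UPII 315-A, which secretes formate as other *Gardnerella* do. ATCC 14018, despite being the type strain, has a premature stop in its pyruvate formate-lyase gene and secretes none detectably. You would miss a compound your recipient may consume, however sensitive the spectrometer.

Verify the exact stock before spending money. Check that the genes for the lyase and its activating enzyme are intact, then confirm formate secretion in triplicate 48-hour anaerobic cultures against uninoculated medium. Use your tracing medium, because the evidence covers only a few isolates in rich broth.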